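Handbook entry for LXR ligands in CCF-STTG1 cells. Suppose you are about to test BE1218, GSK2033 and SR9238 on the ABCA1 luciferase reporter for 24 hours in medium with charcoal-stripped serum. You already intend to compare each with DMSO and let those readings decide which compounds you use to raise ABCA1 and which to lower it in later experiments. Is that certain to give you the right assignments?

For the reporter in this medium, the approach is sound. Expect partial activation from BE1218 and a signal below DMSO from GSK2033 and SR9238, a split that their shared scaffold and "inverse agonist" label would hide. It doesn't guarantee assignments for the endogenous gene, so follow the procedure through to the mRNA.

1. Run full concentration curves with T0901317 alongside, because you need both a baseline and a maximum.
2. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). The sign matters most. Negative values identify suppressors, and positive plateaus under 100 identify partial agonists.
3. Use SRC1 recruitment to LXRβ only as corroboration, since full recruitment can accompany partial induction.
4. Expose triplicate wells to vehicle, T0901317 and each ligand at its working concentration for 24 hours. Measure ABCA1 mRNA, since a promoter construct may behave differently from the gene, and viability, since dying cells can mimic suppression.
5. Once T0901317 induces ABCA1 and viability holds, assign each ligand by the direction of its mRNA change and use those assignments for the later work.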